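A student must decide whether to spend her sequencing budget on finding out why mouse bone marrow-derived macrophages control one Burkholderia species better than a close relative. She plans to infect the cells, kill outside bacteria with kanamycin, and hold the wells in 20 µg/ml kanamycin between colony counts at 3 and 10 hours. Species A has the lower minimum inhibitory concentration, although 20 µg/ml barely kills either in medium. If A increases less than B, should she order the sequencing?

Two species of unequal sensitivity will spend seven hours in kanamycin.

**1. Why would the gap be poor grounds for sequencing?**

In these macrophages, that exposure lowers recovered counts of both Burkholderia species and makes the more sensitive one look like the poorer survivor. Without it, they multiply similarly. She could spend her budget explaining a difference created by her medium.

**2. Don't the mild dose and identical treatment protect her?**

They do not. The effect occurs even though the dose causes little or no killing in medium alone, and equal treatment cannot cancel an unequal effect.

**3. What should she do first?**

She should infect for one hour at one bacterium per cell, then apply 500 µg/ml kanamycin for two hours, having confirmed that this eliminates both species in her medium. Next she should wash thoroughly, continue without antibiotic, and plate lysates at 3 and 10 hours, with supernatants alongside to reveal extracellular regrowth. The sequencing order should wait until she has a gap in drug-free wells to explain.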